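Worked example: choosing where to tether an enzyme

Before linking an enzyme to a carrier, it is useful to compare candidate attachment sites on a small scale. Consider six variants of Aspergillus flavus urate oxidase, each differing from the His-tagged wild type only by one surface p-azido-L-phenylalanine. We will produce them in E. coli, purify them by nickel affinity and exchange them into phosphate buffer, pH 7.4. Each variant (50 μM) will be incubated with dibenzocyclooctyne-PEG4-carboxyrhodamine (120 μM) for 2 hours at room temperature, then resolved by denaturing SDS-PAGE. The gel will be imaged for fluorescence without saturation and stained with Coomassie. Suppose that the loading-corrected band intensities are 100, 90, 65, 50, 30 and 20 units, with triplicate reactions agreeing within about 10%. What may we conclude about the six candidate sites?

Let's start with what can make a band fluoresce. The dye might stick to a hydrophobic patch, but SDS unfolds the protein and free dye runs away from it. Covalent attachment elsewhere is possible, because strained alkynes can add to thiols and urate oxidase has free cysteines. That reaction is usually much slower than the azide cycloaddition, however, and we have only 2.4 equivalents of dye for two hours. All six variants also share the same cysteines. A common background cannot exceed our weakest band, 20 units, and subtracting it would leave the order unchanged. To reorder the sites, a single surface substitution would have to increase thiol labelling enormously, which is unlikely.

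Next we ask what handling does to the azide. Aryl azides can be partly reduced in E. coli or destroyed by ultraviolet light, but nickel resin, imidazole and phosphate should leave them intact, and any reductant in the gel buffer arrives after labelling. Explaining a fivefold spread would require one variant to lose at least 80% of its azide during the same mild preparation. Modest losses are more plausible, and would reduce our tethering yield too.

Could the dye simply be brighter at some positions? In a folded protein, a nearby tryptophan might quench it, but denaturation largely removes those local differences. We have also corrected for loading and avoided detector saturation, so intensity should track dye attached per subunit.

We may conclude that the sites differ in conjugation yield under these conditions, by about fivefold from best to worst. The variants at 100 and 90 are our leading candidates and cannot be separated at this precision, those at 65 and 50 are intermediate, and those at 30 and 20 are poor. These are relative yields, so 100 does not mean complete labelling. We would take the top two forward to coupling with the actual carrier and measure the activity they retain.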